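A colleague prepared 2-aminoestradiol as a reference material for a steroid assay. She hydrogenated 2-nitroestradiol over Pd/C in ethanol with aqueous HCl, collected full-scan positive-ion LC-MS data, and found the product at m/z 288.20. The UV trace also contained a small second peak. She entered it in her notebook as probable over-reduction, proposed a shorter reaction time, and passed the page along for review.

The assignment needs a mass to support it. Despite the reducing conditions, hydrogenation in HCl can chlorinate a phenolic amine, probably on the phenol ring. The evidence comes from one morphinan, so for this steroid it is only a possibility to test.

She should inspect the second peak for 322.16, which is the product plus 33.96, and for coeluting 324.15 at about one-third the height. If both appear, she should purify the standard and replace HCl with acetic acid in future runs. Shortening the reaction would leave the chlorine source in the flask.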